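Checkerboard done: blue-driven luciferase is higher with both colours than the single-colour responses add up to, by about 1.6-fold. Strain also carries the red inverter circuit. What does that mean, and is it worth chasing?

Most likely, red light is lifting a brake on the blue channel. In a typical red-on inverter, the repressor is abundant without red and falls with it. If yours is lambda cI, it can lower expression even from a circuit with no designed cI target, so red will boost the blue response while doing little alone. A reproducible 1.6-fold effect deserves a day or two of controls, and a rebuild only if you need independent channels.

First, subtract the dark background from every value and replot the blue dose response at each red intensity. If red scales the whole curve by a constant factor, the effects are simply multiplicative, which will always beat an additive prediction. A shift towards lower blue doses suggests altered sensitivity instead.

I'd consider these causes, in order:

- The repressor may bind the blue plasmid. Search the luciferase and activator promoters for its operators, and replace any affected promoter. Finding none doesn't clear cI, though whether it then acts by off-target binding or indirectly is uncertain.
- Red may be freeing resources by shutting off repressor production. A constitutive reporter would rise too, and weaker repressor expression should help.
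- Both LEDs together may warm the wells or change growth, and luciferase is sensitive to temperature and metabolic state. Measure the liquid temperature, compare at matched OD, and lower the intensity or improve cooling if needed.
- The light delivery may be coupled, or neighbouring wells may leak light. Measure blue output with red on and off, and use black-walled plates with spaces between conditions.

The quickest test is dark, blue, red and both, in triplicate, using your strain, the blue system with the same red sensor minus its inverter (or an empty vector if you lack that), and a constitutive luciferase control. Use a subsaturating blue dose. If the boost disappears without the inverter, it is probably one of the first two causes, and a DNA-binding-defective repressor should help separate them. If it persists, look at heat and optics.

If the coupling resists a simple fix, use an inverter-free red circuit (which reverses the red response and may lower its output), switch repressors, or use your checkerboard as a calibration to choose doses.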